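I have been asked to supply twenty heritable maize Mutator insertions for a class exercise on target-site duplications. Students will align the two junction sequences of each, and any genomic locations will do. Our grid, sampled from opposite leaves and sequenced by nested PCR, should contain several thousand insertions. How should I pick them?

I will be selecting from an amplified mixture, where sequences that copy badly look scarce or absent. Mutator junctions are recovered very unevenly, probably because their repeats and flanks differ. Requiring two strong ends therefore discards many real insertions, and for a catalogue I would accept either end on row and column agreement.

Those losses will happen here too, but they only matter if the omitted sites matter. I need any twenty out of thousands, and will claim nothing about the remainder.

I will use the ordinary strict filter, taking sites in one row and one column with both junctions well covered and a clear nine-base duplication. The first twenty go to the class.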